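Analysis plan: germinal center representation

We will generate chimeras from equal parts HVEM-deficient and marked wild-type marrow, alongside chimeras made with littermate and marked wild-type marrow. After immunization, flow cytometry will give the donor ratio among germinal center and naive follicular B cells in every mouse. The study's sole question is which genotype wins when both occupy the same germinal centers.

The conventional analysis compares the gap between partners in test chimeras with the gap in controls, and its weakness is that it cannot say which partner changed. That matters when an advantage is to be described as the mutant's own increase. Wild-type B cells can divide less beside HVEM-deficient cells, so such a claim requires comparing each population separately with its counterpart in a wild-type:wild-type mix.

Our question concerns relative fitness alone. A genotype that gains ground has won, whether it improved or its rival declined, so the corrected gap is sufficient.

For each mouse, we will take the log ratio of test-donor to reference cells in the germinal center and subtract the corresponding log ratio among naive follicular cells, which allows for unequal reconstitution. We will then estimate the mean difference between knockout and littermate chimeras, with mice as replicates and experiments as blocks.

A 95% confidence interval wholly above zero will identify the knockout as the winner, and one wholly below zero the wild type. We will report this estimate as relative competitive fitness.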